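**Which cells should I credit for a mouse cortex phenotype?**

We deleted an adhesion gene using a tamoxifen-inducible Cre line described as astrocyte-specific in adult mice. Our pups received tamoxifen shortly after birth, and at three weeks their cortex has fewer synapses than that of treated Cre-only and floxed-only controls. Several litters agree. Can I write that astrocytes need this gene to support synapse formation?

**Best answer**

Count which cells your line labels in three-week cortex after your exact tamoxifen schedule. Its adult description may not apply, because many astrocyte promoters are also active in neonatal progenitors, whose descendants inherit the deletion. More litters cannot expose this, since they all use the same Cre.

Cross in a Cre-dependent nuclear reporter and stain for astrocytes, neurons and oligodendrocyte-lineage cells. Identify the cells with the reporter channel hidden, then reveal it. For each type, divide labeled cells by all cells of that type to get coverage. Divide labeled astrocytes by all labeled cells to get specificity. Keep other brain regions separate. I can't predict these values for your line, and a reporter may recombine more readily than your gene, so confirm the deletion too.

If another population is substantially labeled, name it alongside astrocytes in your conclusion. Labeling only makes it a candidate. To narrow the claim, repeat the deletion with a driver verified in the same way that spares that population, and see whether synapses are still reduced.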